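Picture a vessel of protein-producing yeast, ticking over on a slow feed while its owner waits for equipment. It appears steady throughout. Yet a longer wait can leave cells needing more sugar for upkeep, and surviving less well, once growth is brought almost to a halt. Nobody knows why.

Now picture cancer cells suspended in soft agar with plenty of serum. A line that normally forms colonies there can form almost none if it spent the preceding days on low serum, again for unknown reasons.

Each culture answers partly to conditions that it has already left.

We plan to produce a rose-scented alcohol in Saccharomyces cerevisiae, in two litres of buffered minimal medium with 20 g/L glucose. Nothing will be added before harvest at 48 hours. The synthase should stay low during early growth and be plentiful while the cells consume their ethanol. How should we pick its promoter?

Our working phase follows a quite different one, and whenever that happens, the final conditions alone are a poor guide. Using up glucose is our long wait or lean serum. Data from ethanol-grown cells would point to ADH2, and we would blame the synthase for the low yield. We can't remove this earlier phase, so the promoter must suit it.

ADH2 is about thirtyfold weaker after the shift in such batches than on ethanol alone, for uncertain reasons. Limited reporter evidence has HXT7 peaking near 24 hours and SSA1 near 48, so start with SSA1. Integrate each ahead of GFP at one locus, sample through to harvest in this medium, and seek low early and high late signal. Then compare titres with the synthase behind the best two.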